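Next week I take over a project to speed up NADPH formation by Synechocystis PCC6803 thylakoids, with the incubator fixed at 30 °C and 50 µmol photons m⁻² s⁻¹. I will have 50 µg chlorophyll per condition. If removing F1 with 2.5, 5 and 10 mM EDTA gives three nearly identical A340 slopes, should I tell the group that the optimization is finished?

No, because the larger gain would still be ahead of me. Matching slopes would only mean that more EDTA has stopped helping, which happens at roughly a third above baseline. The 10 mM sample would still be short of phycobilisomes to capture light. Replacing them makes it about twice as fast.

I will strip 50 µg chlorophyll in 2.5 mL with 10 mM EDTA for an hour at 4 °C, sonicate on ice, and do two washes with 10 mM MgCl₂ instead of EDTA.

The antenna dose is 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll, so my sample needs purified phycobilisomes carrying 180 µg and 90 µg, in 10 mL altogether. It gets 20 minutes in a dark drawer at room temperature, then a spin to leave free antennae behind. An unstripped sample gets the same addition, as isolation depletes its antennae too.

It is unproven whether gentler stripping performs as well once antennae are restored. I will settle on 10 mM and bring the group the slopes measured after add-back.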